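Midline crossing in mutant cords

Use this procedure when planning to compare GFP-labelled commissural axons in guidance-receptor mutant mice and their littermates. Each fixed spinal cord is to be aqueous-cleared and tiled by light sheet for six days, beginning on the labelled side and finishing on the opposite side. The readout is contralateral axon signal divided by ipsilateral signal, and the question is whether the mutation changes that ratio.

1. Delipidate, then equilibrate in 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and **1% EDTP (Quadrol)**, all by weight. EDTP is the key ingredient. Without it, GFP in cleared mouse cord fades enough that the side scanned last looks dimmer, which can pass for reduced crossing. With it, brightness appears steady for roughly a week.

2. Prepare the 2% mounting agarose in the same solution, so the cord stays surrounded by EDTP. Supplementing an aqueous chamber bath is a reasonable guard against washout, though it has not been shown to help.

3. Verify cord dimensions and refractive index with the additive present, because changes would affect distances from the midline and focus.

4. If substituting another reporter, tissue or clearing recipe, first compare fading in adjacent slices with and without EDTP, since the benefit may not transfer. Compare the fraction of one-hour signal left after the full duration and light dose.

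5. Keep excitation low, because GFP can still bleach. Scan mutants and littermates in the EDTP medium at identical settings.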